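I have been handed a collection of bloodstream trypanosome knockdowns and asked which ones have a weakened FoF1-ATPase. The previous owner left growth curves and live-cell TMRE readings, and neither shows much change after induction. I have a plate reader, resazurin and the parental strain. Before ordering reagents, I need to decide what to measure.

Spare enzyme capacity could explain those normal readings. My instinct is oligomycin, but its EC50 may move only twofold even after heavy depletion. I should instead restrict the enzyme's ATP supply by blocking the ADP/ATP carrier with carboxyatractyloside, which can shift sensitivity by an order of magnitude or more. The evidence is limited, so I will first try both drugs on a known subunit knockdown. Then I will calculate EC50(uninduced)/EC50(induced) for each line, judge it against parental scatter, and confirm hits on native blots, since carrier defects could also score.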